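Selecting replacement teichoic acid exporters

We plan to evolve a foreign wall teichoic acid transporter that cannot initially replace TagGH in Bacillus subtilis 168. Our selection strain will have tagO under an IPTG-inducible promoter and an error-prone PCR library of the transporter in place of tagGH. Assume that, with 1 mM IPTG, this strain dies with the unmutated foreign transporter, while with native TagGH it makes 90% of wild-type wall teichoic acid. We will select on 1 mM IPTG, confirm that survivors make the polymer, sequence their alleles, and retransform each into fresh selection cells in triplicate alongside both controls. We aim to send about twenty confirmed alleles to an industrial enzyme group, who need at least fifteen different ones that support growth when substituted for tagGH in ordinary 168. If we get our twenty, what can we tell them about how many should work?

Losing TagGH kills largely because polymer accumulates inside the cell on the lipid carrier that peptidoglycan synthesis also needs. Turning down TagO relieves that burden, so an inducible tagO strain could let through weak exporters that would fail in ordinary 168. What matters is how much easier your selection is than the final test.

Does the 90% figure measure that difference? It describes finished polymer in cells with an efficient exporter. If later steps limit wall content, native TagO could commit considerably more carrier while adding only a little polymer. Nor does the figure describe your mutants, which need only export enough to survive. A newly acquired activity is usually weak, so many of the twenty may sit just above that threshold and fail together when supply rises. Your polymer check and retransformations remove shutoffs and host suppressors, but they repeat the same potentially easier test.

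I would tell the group that the number is unknown and that most could fail. Before promising fifteen, test every distinct allele at the tagGH locus in a strain with native tagO and an inducible spare copy of tagGH. Keep the spare on during construction to avoid selecting suppressors, then withdraw inducer and score growth. Count an allele only if it still supports growth once the spare is deleted, and quote the group that number.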